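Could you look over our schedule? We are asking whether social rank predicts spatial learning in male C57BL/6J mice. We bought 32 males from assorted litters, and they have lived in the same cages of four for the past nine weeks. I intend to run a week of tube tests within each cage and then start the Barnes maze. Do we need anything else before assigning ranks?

Consistent tube outcomes arise when two mice bring an established relationship into the apparatus and the subordinate gives way. Singly housed strangers lack that history, so a week of tube contests alone often leaves their order unsettled. For them, I would first arrange reciprocal home-cage intrusions among all pairs, where a male's share of defensive behavior says more about later rank than his attacks or weight.

Your mice have had nine weeks of living together, so go ahead as planned.

Keep the cage groups intact and train each mouse to pass through the tube. Run two round robins a day for at least seven days, reversing the order for the second, and rank by wins. Start the maze once a cage has kept the same order for four round robins, extending testing where necessary. Labs vary in the stability they find, so check that your pairwise winners repeat clearly more than half the time. Expect the top male to be the most consistent, and account for cage when relating rank to learning.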